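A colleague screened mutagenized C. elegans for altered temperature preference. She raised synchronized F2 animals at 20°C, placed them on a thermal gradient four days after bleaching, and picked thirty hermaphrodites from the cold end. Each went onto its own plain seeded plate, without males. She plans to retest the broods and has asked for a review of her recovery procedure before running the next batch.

The point to check is how old these animals were as adults. Hermaphrodites chosen around Day 4 of adulthood have nearly run out of their own sperm. A screen that must breed from them should use young males together with an earlier FUdR pulse, which can increase progeny over mating alone. At 23°C, that means 25 µM from 48 to 72 hours after egg preparation, followed by drug-free plates.

Her four days count from bleaching, however. Development takes about three days at 20°C, so the worms had been adults for only about a day and were near their peak of egg laying. They had ample self-sperm. FUdR would serve no purpose and would spoil eggs she wants to hatch, while outcrossing would hide recessive phenotypes for a generation.

Her procedure is appropriate as it stands. She should let the thirty animals self, test their broods at the same age beside wild type raised at the same temperature, and keep the lines whose preference repeats. The next batch can be run the same way.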